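Thresholds differ, so a test tuned to an easy responder can turn "needs more" into "does nothing". Take two yeast complexes that link membranes, HOPS and CORVET. Vesicles containing one or two percent of the lipid PI3P suit HOPS, but CORVET looks inactive on them. Raise that lipid to ten percent, in the right background mixture, and CORVET works.

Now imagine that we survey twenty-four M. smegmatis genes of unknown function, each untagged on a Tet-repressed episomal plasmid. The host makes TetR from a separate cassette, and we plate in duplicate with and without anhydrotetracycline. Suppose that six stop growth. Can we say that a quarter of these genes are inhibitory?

Notice that everything faces a single setting, which reveals only those that it satisfies. Our six are like HOPS, content with what they get. Any CORVETs are among the other eighteen, short of protein this time, so a quarter is a minimum.

You couldn't guess the next part from the vesicles: adding more inducer, or even lowering TetR, can still leave enough repression to conceal an inhibitor. So we also transform all twenty-four into cells lacking TetR entirely. Relative to empty vector, inhibitors should give a thousandfold fewer colonies or worse, and the rest no more than about twelvefold fewer. We check the DNA in uninduced TetR cells, start with a hundredfold cutoff, and count every gene reproducibly positive in either test.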